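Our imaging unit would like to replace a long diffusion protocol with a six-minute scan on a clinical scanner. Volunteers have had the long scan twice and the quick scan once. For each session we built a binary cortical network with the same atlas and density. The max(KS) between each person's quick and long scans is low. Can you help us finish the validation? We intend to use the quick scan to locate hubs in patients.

Treat each quick-scan network as a perturbed copy of its reference, and find out which edges moved. Your score is most sensitive to short-edge changes, through clustering. If the quick scan replaces long tracts with spurious ones of similar length, hubs can move while the score stays low.

First, sort edges into bands using cutoffs of 30 and 90 mm. Within each band, divide the number found in both scans by the number in the reference, and record the proportion of quick-scan edges that the reference lacks. Give the longest band the most attention.

Next, calculate each person's rank correlation of regional degree between protocols. Repeat all these measurements between the two long scans to see what agreement is achievable.

The size of this blind spot is uncertain for your scanner. Gauge it by progressively rewiring a reference network at matched lengths, starting from the shortest edges, from the longest, and at random, averaging about 30 repeats.

Adopt the quick scan for hub mapping only if long-edge recovery and degree agreement approach the repeat-scan values.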